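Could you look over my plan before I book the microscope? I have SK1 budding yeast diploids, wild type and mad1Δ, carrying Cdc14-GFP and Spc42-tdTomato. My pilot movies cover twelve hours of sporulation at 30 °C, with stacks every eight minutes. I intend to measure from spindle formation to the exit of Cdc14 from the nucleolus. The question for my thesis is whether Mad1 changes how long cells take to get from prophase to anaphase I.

Change your endpoint first. Cells lacking Mad1 or Mad2 often let Cdc14 out before their kinetochores split at metaphase I, so your design could inflate any speedup. They also take longer to reach metaphase after prophase, and a clock started at spindle formation may miss that delay.

1. Build both genotypes with Rec8-GFP and Mtw1-tdTomato, leaving Cdc14-GFP in separate strains.
2. Mark t0 when the dispersed kinetochores gather again, and t1 when that cluster divides in two.
3. Mark t2 at the first frame of sharp, sustained loss of bulk Rec8. The pericentromeric pool will remain visible.
4. Calibrate your intensity cutoff against poleward separation in pilot movies of each genotype, then apply one rule throughout.
5. Compare t1 − t0 and t2 − t1 individually, as well as t2 − t0, since the slow approach and short metaphase offset each other.

I would also add mad3Δ, which shortens metaphase without reversing the event order. If it does not share an effect you see in mad1Δ, do not attribute that effect to checkpoint loss.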